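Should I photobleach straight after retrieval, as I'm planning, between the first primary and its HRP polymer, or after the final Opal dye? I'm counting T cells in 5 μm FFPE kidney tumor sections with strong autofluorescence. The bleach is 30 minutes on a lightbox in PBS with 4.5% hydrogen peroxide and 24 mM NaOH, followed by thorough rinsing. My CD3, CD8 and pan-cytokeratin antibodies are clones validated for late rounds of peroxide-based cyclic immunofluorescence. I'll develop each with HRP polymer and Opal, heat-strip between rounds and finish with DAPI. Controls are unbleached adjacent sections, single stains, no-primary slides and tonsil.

The microscope will record light from deposited Opal dye plus whatever the tissue emits itself, and you want cell-shaped CD3 and CD8 signals to stand for T cells. That depends on the epitopes surviving, the antibodies and HRP depositing dye at them, and the dye remaining visible above background. The best time to bleach is when it threatens the fewest of those steps.

After the final Opal, all three dyes would be exposed to light and alkaline peroxide, a treatment meant to destroy fluorescence. Covalent attachment keeps a dye in place during stripping but does not protect it from oxidation, so dim cells could drop out of the count. Bleaching between the first primary and its polymer spares the dyes, but exposes a bound antibody to high pH and oxidant for no clear gain. Straight after retrieval, no antibody, polymer or dye is present, and thorough rinsing removes the peroxide before they arrive. It should also help suppress endogenous peroxidase.

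The main risk of bleaching first is damage to the epitopes. Your clones, however, are validated for late rounds of peroxide-based cycling, so their targets tolerate repeated exposure to this kind of chemistry. Unbleached adjacent sections and tonsil would reveal a substantial loss of staining, and any tissue lifting would be visible. Some kidney autofluorescence might survive or return during heat stripping, but the no-primary slides will show what remains, while the single stains address spillover between channels. None of these calls for an extra pilot.

Keep the order you planned, bleaching straight after retrieval and rinsing thoroughly before the first staining round.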